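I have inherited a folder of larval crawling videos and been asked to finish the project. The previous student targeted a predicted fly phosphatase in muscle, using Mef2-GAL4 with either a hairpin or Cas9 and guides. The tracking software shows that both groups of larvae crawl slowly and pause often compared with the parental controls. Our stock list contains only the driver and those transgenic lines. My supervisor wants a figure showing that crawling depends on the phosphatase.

Nearly any unwell larva crawls slowly, so these matching tracks could reflect two different side effects. Precise tracking cannot tell me the cause.

I need germline nulls before I caption that figure. I'll sequence two independent frameshifting deletions of essential coding sequence and film trans-heterozygotes at the original temperature. Slow nulls, ideally rescued, would justify the claim. If they crawl normally, I'll express each reagent in null and wild-type muscle. Compensation should leave the nulls unaffected. If a reagent still slows larvae that have no functional phosphatase, its effect is an artifact.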